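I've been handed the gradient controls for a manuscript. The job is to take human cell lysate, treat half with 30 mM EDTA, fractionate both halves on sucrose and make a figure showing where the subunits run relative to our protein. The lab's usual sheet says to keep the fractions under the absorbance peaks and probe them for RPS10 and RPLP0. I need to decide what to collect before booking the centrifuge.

What will actually tell me where the small subunit is? RPS10 will do for the untreated half. With this much EDTA, though, it apparently falls off more or less entirely and stays near the top. If I follow the sheet, I could get a blank blot after discarding the tubes that explain it. RPLP0 is only partly retained, so its bands won't all mean large subunits either.

That makes RNA the essential addition. I'll save every fraction from the loading zone down and check an aliquot of each for 18S and 28S. I can't copy positions between gradients, since the treated subunits will run slower. The traces and RNA gels should also show that polysomes and monosomes are gone without rRNA degradation.

Then I'll blot the full series with input. The RPS10 behavior has only qualitative support from one line, so I'll estimate it myself as full-length signal in light, 18S-free fractions over total signal, adjusting for the portion loaded. Any substitute has to match 18S first.

If our protein also moves to the top, I mustn't write that it doesn't bind subunits.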